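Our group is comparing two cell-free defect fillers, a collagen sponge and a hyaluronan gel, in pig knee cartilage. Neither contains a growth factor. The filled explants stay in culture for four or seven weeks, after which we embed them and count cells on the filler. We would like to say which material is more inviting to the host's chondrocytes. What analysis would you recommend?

Grade articular surface erosion in every section you count, and judge the fillers on both measures. Cartilage that frays during long culture appears to release chondrocytes, so a filler can collect cells simply because the neighboring tissue is failing.

Cut vertically, hide the sample labels, and include explants fixed on day zero to show handling damage. Across the whole surface, use 0 for smooth, 1 for a missing lamina splendens (the thin top layer), 2 for moderate superficial erosion and 3 for complete loss. Matrix stain intensity can miss this damage.

Plot each explant's mean count against its mean grade, marking material and week. Present the plain comparison as well as one restricted to similar grades and weeks. If the grades scarcely overlap, you cannot tell attraction from release.

A filler with more cells and no worse erosion is the more credible recruiter, though proliferation may contribute. One with fewer cells and smoother cartilage may be protective.

Experience elsewhere is mixed and the restricted comparison is unvalidated, so see whether the association appears across several pigs.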